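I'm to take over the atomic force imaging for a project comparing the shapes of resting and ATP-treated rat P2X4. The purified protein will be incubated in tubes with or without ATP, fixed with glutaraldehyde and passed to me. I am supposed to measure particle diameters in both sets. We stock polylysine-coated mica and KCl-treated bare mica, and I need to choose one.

The channels will be activated and fixed before they ever touch mica. That settles most of this for me, because their response to ATP will already have taken place in the tube.

I would be wary of polylysine if I had to add ATP to working channels on the surface. P2X4 mounted that way can need minutes and a lot of ATP to do what takes seconds under other conditions. Whether that comes from the coating or from pH and delivery is unresolved. For a live time course I would take the bare mica, with pH 7.4 buffer and caged ATP, and put up with wandering particles.

Here nothing has to respond during the scan. I need clean outlines, and movement would only blur the diameters. I'll give both sets the same buffer and scan settings, and I'll pick particles by the same rule, since selecting only lobed ones could exaggerate the difference. I'll also look at individual particles before averaging.

Both sets are going on the polylysine-coated mica.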